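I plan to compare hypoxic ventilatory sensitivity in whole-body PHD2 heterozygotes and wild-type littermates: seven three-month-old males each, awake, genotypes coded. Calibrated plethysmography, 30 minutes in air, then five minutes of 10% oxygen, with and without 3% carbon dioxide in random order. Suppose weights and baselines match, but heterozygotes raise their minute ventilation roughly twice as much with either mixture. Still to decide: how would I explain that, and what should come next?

The telling detail is that the difference persists with 3% carbon dioxide. In hypoxia alone, extra breathing lowers arterial carbon dioxide, which brakes the response. Adding carbon dioxide offsets much of that fall, so a doubling under both conditions points to stronger hypoxic drive, and makes a difference in that brake an unlikely explanation.

Inspired oxygen is fixed, but the carotid bodies sense arterial oxygen tension. Could poorer gas exchange be giving the heterozygotes a stronger stimulus? To double the response, their arterial oxygen would have to stay appreciably below that of wild types despite much greater ventilation, which raises alveolar oxygen. That would take a substantial lung defect. These are young mice with normal weights and normal resting breathing, and losing one PHD2 allele gives little reason to expect such a defect. It is an unlikely explanation, and I would read the result as increased hypoxic ventilatory sensitivity.

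The mechanism follows from the enzyme's role. PHD2 hydroxylates HIF-alpha subunits, marking them for VHL-dependent destruction. Halving the gene dose should partly stabilise HIF, mimicking some of the acclimatisation that follows sustained hypoxia. Five minutes is too short for new gene expression to matter, so the chemoreflex must already be primed. The leading candidate is HIF-2α acting in the oxygen-sensing type I cells of the carotid body, although a whole-body mutation cannot locate the effect.

Next, I would measure carotid body volume and count tyrosine hydroxylase-positive cells on coded sections, expecting some enlargement. Recording carotid sinus nerve activity in isolated preparations at defined oxygen tensions would show whether the organ's own output is increased. Deleting PHD2 in tyrosine hydroxylase-expressing cells would then narrow down the site, and inducible deletion in adults would separate developmental from ongoing effects. Finally, reducing HIF-2α or HIF-1α in the heterozygotes would identify the mediator, with HIF-2α loss the more likely to restore a normal response.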